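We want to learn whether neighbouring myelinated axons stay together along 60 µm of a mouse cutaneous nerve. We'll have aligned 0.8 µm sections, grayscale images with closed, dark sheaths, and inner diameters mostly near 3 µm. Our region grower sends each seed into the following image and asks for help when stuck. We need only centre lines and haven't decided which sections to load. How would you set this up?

People usually fear leaking fills, but closed sheaths kept in grayscale give little reason for that here.

The choice turns on how identity is preserved: the tool assumes that an object is still where it last saw it. For any method like that, sampling must be fine enough to keep hold of the object, even when the final answer could be much coarser.

A sparse series might describe your centre lines perfectly well. Your seeds, however, must keep landing within 3 µm profiles, and small irregularities probably suffice to dislodge them. Choosing spacing by the detail you need would buy you extra interruptions.

Under about 4 µm, leaving sections out raises the correction total, since each remaining step becomes disproportionately likely to fail. The evidence is limited, but expect about a third more at 1.6 µm and nearly half as much again at 2.4 µm, whatever a tilt estimate suggests.

Image at about 0.3 µm per pixel or finer, draw circles by hand where interiors won't fill, and check for silent jumps between neighbours. Load all 75 or so sections, and propagate through every one.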